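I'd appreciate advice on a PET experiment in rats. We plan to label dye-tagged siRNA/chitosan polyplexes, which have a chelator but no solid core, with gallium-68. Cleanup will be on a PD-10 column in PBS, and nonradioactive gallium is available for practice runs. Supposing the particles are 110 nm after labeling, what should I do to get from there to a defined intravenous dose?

Most people would check radiochemical purity and inject the pool, but purity reveals nothing about size. PEG-coated siRNA/polycation/iron oxide complexes carrying nonradioactive indium have a micron-sized second population after this cleanup. That behavior isn't established for gallium or coreless polyplexes, so test yours.

Label a practice batch with nonradioactive gallium. Desalt half and keep the remainder in labeling buffer, then run dynamic light scattering on both without filtering, matching concentration and time since labeling. If only the desalted half has a large-particle peak, your cleanup is making aggregates.

A pool free of large particles needs no further size correction. Otherwise, use a sterile 0.22 µm filter and size it again, provided the main population remains well below the pore size. Near that size, filtration is unsuitable because it can take much of your product.

Measure the final concentration by fluorescence against your own polyplex standards. Multiply dose per kilogram by rat mass and divide by this concentration. Proceed with that volume once it meets your injection limit and PET activity requirement.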